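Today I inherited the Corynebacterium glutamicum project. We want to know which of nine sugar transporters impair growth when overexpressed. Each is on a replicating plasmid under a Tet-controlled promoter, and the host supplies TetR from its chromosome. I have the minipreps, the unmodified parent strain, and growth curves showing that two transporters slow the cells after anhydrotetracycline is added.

Ordinarily I would compare induced and uninduced growth, but residual repression can hide inhibitors, even with extra inducer or weaker TetR expression. I will therefore also transform all nine plasmids into the TetR-free parent, scoring colonies per microgram relative to empty vector. Normal yields in the uninduced TetR host will rule out bad DNA. A tenfold loss means little, whereas a repeatable loss beyond about a hundredfold marks an inhibitor, whatever its growth curve showed. That boundary is borrowed from mycobacteria, so I must check it here with replicates and a known inhibitor.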